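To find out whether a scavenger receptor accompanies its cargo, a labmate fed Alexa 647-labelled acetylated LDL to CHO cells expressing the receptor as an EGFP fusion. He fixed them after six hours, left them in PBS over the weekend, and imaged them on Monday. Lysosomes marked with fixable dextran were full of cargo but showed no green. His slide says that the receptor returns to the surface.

That conclusion is premature, because lysosomal GFP can remain invisible despite fixation and neutral storage. Leftover acidity is a plausible cause, though unproven. He should permeabilize a parallel fixed dish with 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. He should then image treated and untreated dishes in neutral buffer at identical settings, comparing background-subtracted GFP inside dextran spots. If green emerges, the tag was there all along. If it does not, he should try anti-receptor staining and lysosomal protease inhibitors before claiming that receptor and cargo separate.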